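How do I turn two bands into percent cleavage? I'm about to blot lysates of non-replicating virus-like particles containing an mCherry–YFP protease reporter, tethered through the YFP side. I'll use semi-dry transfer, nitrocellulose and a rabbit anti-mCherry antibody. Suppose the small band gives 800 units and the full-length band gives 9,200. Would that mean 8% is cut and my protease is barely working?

Not on that evidence. In these lysates, anti-mCherry gives several-fold lower cleavage than anti-GFP, and even material that looks half cut by anti-GFP shows little free mCherry. Your 8% serves for broad trends between similarly blotted samples but could be far too low.

Probe a duplicate lane with anti-GFP and calculate product/(product + full-length) from an unsaturated image. Also image mCherry release from permeabilized particles, which bypasses transfer and agrees better with anti-GFP. Neither is an absolute standard, so weigh the two together before blaming your protease.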